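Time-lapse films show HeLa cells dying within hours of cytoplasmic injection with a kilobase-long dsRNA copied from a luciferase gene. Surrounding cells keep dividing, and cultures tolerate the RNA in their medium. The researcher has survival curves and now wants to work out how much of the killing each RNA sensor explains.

A survivor must escape both PKR and endosomal TRIF signalling, since injection does not guarantee bypassing endosomes. If their separate fractional survivals are P and T, independence predicts P × T. Alone, T is nearly one because cFLIP inhibits caspase 8. But PKR arrests translation and depletes cFLIP, so separate tests understate TRIF's contribution.

Therefore, treat PKR knockouts expressing gyrase B–PKR with 10 nM coumermycin, 5 µg/ml external poly I:C, and both. Combined survival below P × T suggests synergy, which should vanish without TRIF. Then repeat the filmed injections with TRIF deleted and, separately, acidification blocked, looking for slower or reduced killing.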